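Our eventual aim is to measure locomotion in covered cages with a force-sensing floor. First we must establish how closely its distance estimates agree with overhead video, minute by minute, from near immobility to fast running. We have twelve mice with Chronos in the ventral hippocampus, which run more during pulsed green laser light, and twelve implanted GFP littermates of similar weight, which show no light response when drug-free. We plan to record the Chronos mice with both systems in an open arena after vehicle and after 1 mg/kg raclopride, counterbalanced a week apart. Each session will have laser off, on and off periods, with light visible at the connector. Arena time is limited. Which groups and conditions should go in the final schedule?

The quantity being tested is agreement between floor and video for the same mouse in the same minute. Light and raclopride serve to spread the speeds, with stimulation supplying running and the drug supplying near immobility. The planned Chronos sessions therefore look sufficient, although the available GFP littermates invite adding the customary control group.

Those mice would show whether running comes from opsin activation rather than heating or visible light. No such claim is being made. A mouse that runs because it sees the connector still covers a distance that both instruments should report, and littermates of similar weight add little new mechanical challenge. Likewise, whether raclopride changes the light response does not matter to agreement.

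If the validation later proved misleading, the likeliest cause would be something that corrupted a measurement. Connector flashes could pull the video centroid and add false distance during the very minutes with the fastest running. That is plausible, but it can be seen directly in the Chronos footage and prevented optically, without GFP sessions. Tether forces could affect the floor, though a slack, supported fibre should contribute little, and it is present in all periods.

The range could also mislead. Raclopride immobility is not identical to natural rest, where grooming shakes the floor without travel. However, the vehicle sessions with the laser off should provide pauses, grooming and ordinary walking. If the drug blunts stimulated running, vehicle with the laser on still supplies the top end. A week is ample for washout, and habituation merely shifts the speeds sampled.

I would schedule only the twelve Chronos mice, each under vehicle and raclopride, counterbalanced, with the off, on and off periods, for 24 sessions. Leave the GFP mice out. Analyse the minute-by-minute differences across speed, allowing for repeated measurements within each mouse. As the one precaution, inspect the tracking overlay during laser pulses in the first session, and shield the connector if the tracked point jumps. I am confident that this schedule answers the open-arena agreement question, with performance in covered cages remaining the next stage.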